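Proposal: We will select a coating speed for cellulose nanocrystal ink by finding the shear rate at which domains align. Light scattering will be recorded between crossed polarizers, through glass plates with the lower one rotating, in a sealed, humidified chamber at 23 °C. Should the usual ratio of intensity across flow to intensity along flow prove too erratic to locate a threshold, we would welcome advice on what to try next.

Review: Drying would be most readers' first suspect, but the sealed, humid chamber makes it unlikely. I am more concerned that the ratio credits the ink with all the light, although the beam also traverses moving equipment. When equipment contributes to a reading, a change in its position can pass for a change in the material.

Your plates or optics may cast narrow streaks across the flow direction, despite the polarizers, at some plate angles only. These would inflate the numerator intermittently, and you might choose a speed too slow to align the ink.

The next step should therefore be to photograph the unloaded fixture at several lower-plate rotations, with all optical and camera settings unchanged, since one view can miss the effect. If streaks are present, clean and recheck, or acquire at a clear plate position. Mask persistent ones identically at every rate before azimuthal analysis. Because that mask may cover your numerator, be ready to drop the ratio and follow the unmasked lobes, provided that they are reproducibly resolved.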